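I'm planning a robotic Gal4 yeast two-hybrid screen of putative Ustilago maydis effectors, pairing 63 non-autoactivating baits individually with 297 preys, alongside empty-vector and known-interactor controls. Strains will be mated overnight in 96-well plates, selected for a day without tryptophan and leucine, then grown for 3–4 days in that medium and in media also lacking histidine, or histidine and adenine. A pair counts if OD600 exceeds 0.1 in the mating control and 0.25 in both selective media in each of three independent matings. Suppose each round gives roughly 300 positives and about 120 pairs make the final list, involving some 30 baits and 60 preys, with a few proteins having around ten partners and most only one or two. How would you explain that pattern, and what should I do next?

With 18,711 pairs, chance growth deserves a quick calculation. Three hundred positives is 1.6% per round, so even if all were random, you would expect only about 0.08 pairs to score three times. Getting 120 would need a sporadic rate near 19%, far above what you see.

Replication would not cancel errors tied to a construct, however. A test well differs from its empty-vector control by a whole fusion protein, which could be sticky or activate reporters itself. Yet your baits are prescreened, both reporters are required, and a self-activating prey should score with most of the 63 baits. Ten partners at most, and usually one or two, looks selective. Stickiness could inflate a few hubs but hardly explains the whole network.

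I would read this as a reproducible, sparse network of interactions in yeast, with a few hubs, consistent with some effectors forming complexes. The roughly 180 other positives per round probably mix weak interactions with noise.

Next, sequence-confirm the hits, retest them with bait and prey swapped, and challenge the hubs with unrelated proteins. Then prioritise pairs expressed at the same infection stage for co-immunoprecipitation, ideally in infected maize, since these secreted proteins may behave differently outside a yeast nucleus.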